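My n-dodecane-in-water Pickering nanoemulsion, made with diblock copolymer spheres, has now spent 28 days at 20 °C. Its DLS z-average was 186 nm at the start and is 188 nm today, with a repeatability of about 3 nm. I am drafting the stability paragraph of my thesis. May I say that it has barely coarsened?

Most people would subtract those diameters and say yes, but a z-average can hold steady while the distribution spreads. Retrieve both polydispersities, since a clear increase indicates broadening. Then follow a new batch weekly from day zero by analytical centrifugation, which separates droplets by size. Superimpose the volume-weighted distributions and look for widening, a larger mean or a second population, beyond replicate scatter. If you have only those two diameters, write: "The z-average was constant within repeatability, but it can overlook ripening, so the extent of coarsening is unknown."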